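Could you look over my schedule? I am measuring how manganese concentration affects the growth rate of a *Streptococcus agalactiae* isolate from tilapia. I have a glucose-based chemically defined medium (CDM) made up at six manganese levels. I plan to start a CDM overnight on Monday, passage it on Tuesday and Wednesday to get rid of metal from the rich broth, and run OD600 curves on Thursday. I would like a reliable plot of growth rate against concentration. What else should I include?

The most useful change is to drop those three overnights and remove the broth by washing. CDM can enrich *S. agalactiae* for mutations in *fabT*, which encodes the repressor of fatty acid synthesis, sometimes in a single overnight. By Thursday, a fifth or more of your cells could be mutants, and your plot might overstate how well the isolate grows.

1. Streak the stock on Todd Hewitt (TH) agar. Give at least three colonies one overnight each in TH broth.
2. On the assay day, dilute into fresh TH, grow to an OD600 near 0.4, and keep a pellet from each culture.
3. Wash twice in CDM lacking sugar and manganese. Inoculate the six media at about 0.05. Include no-sugar and no-added-manganese controls, since washing will not remove the cells' internal stores.
4. Leave out the first one or two doublings, fit the range where ln(OD) is straight, and report lag on its own.
5. If the slope never steadies, add a same-day CDM step of two or three doublings. Keep total CDM generations low, summing log2(final OD/starting OD) over all steps. Going from 0.05 to 0.8 already uses four.
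6. Amplify and Sanger sequence *fabT* from the inocula and from whole endpoint cultures at every concentration. Look for double peaks or the overlapping traces that follow a frameshift. The mutant fraction is roughly mutant peak height/(mutant + wild-type peak heights). Variants that are each below about 15–20% may be missed.
7. If a well takes off late or replicates diverge, regrow those cells in TH and retest them. Physiological adjustment should reset, whereas a mutation will persist.

This selection is known from only one strain background in one low-potassium glucose recipe, so your isolate may differ. To find out, sequence triplicate cultures after one and three passages in both TH and your CDM. If all remain wild type, you can reasonably use CDM precultures for deeper metal depletion.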